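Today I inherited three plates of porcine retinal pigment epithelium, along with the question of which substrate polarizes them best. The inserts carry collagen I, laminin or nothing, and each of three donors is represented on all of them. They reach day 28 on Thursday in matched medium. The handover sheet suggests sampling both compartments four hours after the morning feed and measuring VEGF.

That schedule could hand the bare inserts an undeserved win, since well-polarized cells on coatings may show level or inverted VEGF ratios after four hours. I need to see the membranes themselves. On Thursday I will fix inserts for cross-sections and stain bestrophin-1, a basolateral protein. My score will be basolateral fluorescence per signal area divided by apical fluorescence per signal area, with values over one meaning correct orientation. I will rank substrate means across donors and call gaps within donor scatter a tie. VEGF can support that ranking but cannot overturn it.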